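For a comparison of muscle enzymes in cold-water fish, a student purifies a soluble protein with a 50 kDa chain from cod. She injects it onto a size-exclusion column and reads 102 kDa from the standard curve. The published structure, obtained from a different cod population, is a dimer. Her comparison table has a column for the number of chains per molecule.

Her peak arises as particles enter pores according to size, while becoming diluted. If species exchange rapidly, their partition coefficients average: K = Σ fᵢKᵢ, where fᵢ is each species' mass fraction. Every Kᵢ depends on shape, so one K cannot determine the composition. An elongated monomer or dissociating tetramer could imitate the published dimer.

She therefore needs shape-independent masses, such as native mass spectra at 0.4, 4 and 40 µM. Because one cysteine can change which species form, she should also compare her sequence with the structure's and run reducing and non-reducing gels before entering "two".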